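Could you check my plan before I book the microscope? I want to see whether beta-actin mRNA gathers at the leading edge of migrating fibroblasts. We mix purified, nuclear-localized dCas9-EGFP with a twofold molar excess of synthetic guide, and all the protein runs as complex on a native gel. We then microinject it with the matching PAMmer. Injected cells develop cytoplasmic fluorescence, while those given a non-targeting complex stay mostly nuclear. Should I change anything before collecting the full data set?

Keep your preparation as it is and collect the data. This kind of imaging can fail when cells make much more dCas9 than guide, typically with CMV driving the protein and a lone U6 cassette supplying the RNA. Empty protein then gathers in nucleoli, and the remedy is three to six cassettes with lower dCas9 expression. Your protein is loaded before it enters the cell, as the gel confirms, so extra cassettes would have nothing to correct.

Inject matched amounts of targeting and non-targeting complex, and image both after the same interval with identical settings. For about 100 injected cells per condition, calculate (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). The targeting complex should give the higher value.

Next, compare the leading edge with the cell body, normalizing to a co-injected volume marker because the edge is thin. Use smFISH to establish that the fluorescence coincides with beta-actin mRNA, and check that labeling leaves beta-actin RNA and protein levels unchanged.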